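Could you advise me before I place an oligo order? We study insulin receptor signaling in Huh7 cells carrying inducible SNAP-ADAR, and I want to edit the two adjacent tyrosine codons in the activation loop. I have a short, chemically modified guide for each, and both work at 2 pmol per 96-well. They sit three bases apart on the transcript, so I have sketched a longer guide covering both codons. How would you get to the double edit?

Hold the order and try your current guides together. A longer guide needs fresh validation, and the competition it would avoid may not exist. Short stabilized guides appear to release the transcript after editing, which frees it for the next guide.

Induce the enzyme a day early and keep it induced. Make one mix with 2 pmol of each guide, and reverse-transfect 50,000 cells in 150 µL. For the signaling assay, repeat at 48 hours and add insulin around 72 hours, allowing longer if the receptor turns over slowly.

Few data support this so far, so verify it in your cells. Test each guide alone and with 2 pmol of an enzyme-recruiting guide that binds far away. Capture leftover guides with complementary DNA before reverse transcription, then read G/(A+G) from the Sanger peaks.

Should any companion depress editing, titrate the dose. Revisit your sketch only if the loss is unique to the neighboring guide. To learn how often both edits share a transcript, sequence individual amplicons.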